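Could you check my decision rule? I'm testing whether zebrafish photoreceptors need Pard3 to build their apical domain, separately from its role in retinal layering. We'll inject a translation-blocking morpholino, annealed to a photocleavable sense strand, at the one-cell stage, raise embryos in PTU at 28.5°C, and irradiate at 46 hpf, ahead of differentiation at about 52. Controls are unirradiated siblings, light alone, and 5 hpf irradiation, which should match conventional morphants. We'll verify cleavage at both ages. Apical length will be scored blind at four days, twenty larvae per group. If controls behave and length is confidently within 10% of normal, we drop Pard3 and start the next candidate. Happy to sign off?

Irradiation at 46 hpf releases a morpholino that stops new Pard3 synthesis, but it does nothing to protein already made. Until then, the retinal neuroepithelium will have produced Pard3 normally and assembled it at apical junctions, as it must for layering to proceed. Photoreceptors inherit that supply, and differentiation begins only about six hours later. With the cells at or near their last division, there is little further dilution. Unless turnover is fast, they could build an apical domain using existing protein, giving you normal lengths even if Pard3 is essential.

The controls don't exclude this risk. Unirradiated siblings reveal leakage, light alone reveals irradiation damage, and verifying cleavage at both ages answers the concern that light might not activate the reagent in older embryos. Cleavage does not demonstrate protein loss, however. The 5 hpf control shows that the morpholino works when it has roughly two days and many divisions to deplete Pard3 before photoreceptors differentiate. It could match conventional morphants perfectly while late activation achieves very little.

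Scoring at four days allows more time for decay, but Pard3 might be needed only during the initial establishment of the domain, and morpholino effectiveness may be waning by then. Blinding and a tight confidence interval would make you sure that length is normal without telling you whether the cells ever lacked Pard3. Simply irradiating much earlier isn't a safe remedy either, because it could restore the layering defect you are trying to avoid.

I wouldn't sign off on the rule for dropping Pard3 yet. Before the scored experiment, stain for Pard3 at the apical surface of the outer retina at about 52 and 72 hpf, comparing embryos irradiated at 46 hpf with unirradiated siblings and using early morphants to establish specificity. If the protein is largely gone at onset and stays low, proceed and let a normal result move you to the next candidate. If it persists, leave Pard3 open and switch to photoreceptor-directed degradation of the protein.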